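A marker that can leave its source can turn up in innocent places. A male marmoset whose littermate carries a fluorescent transgene may have glowing sperm in which no transgene is detectable. Immune cells shared before birth possibly deliver the protein. Whatever the route, possessing a marker doesn't prove that you made it.

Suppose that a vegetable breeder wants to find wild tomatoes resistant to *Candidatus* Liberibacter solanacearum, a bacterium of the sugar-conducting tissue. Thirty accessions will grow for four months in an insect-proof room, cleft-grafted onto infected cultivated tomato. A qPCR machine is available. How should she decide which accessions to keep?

Every candidate shares its plumbing with a known source, and shared plumbing lets one partner display the other's products. Her rootstock is the transgenic littermate, and bacterial DNA is the glow. Testing stems could therefore condemn her best plants.

In tomato, that is a possibility to check. In citrus grafted onto stocks carrying a related bacterium, stems can be positive right to the tip while leaves stay negative and budwood transmits nothing, probably because imported and dead bacteria are counted.

She should reject nothing on a stem reading alone. Instead, she should test leaves separately and repeatedly, graft shoot tips onto healthy susceptible tomatoes, and finally cut the scions back and test the new leaves. Susceptible scions, treated identically, will show how long to wait. The accessions to keep are those whose leaves, regrowth and recipients remain negative once the controls are positive.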